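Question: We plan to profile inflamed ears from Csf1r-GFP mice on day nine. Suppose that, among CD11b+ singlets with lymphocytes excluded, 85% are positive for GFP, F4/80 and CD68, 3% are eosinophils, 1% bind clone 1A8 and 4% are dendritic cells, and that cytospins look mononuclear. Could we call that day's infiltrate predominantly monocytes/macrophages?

Best answer: You would be naming cells by traits that other lineages can share. That inflates a count whenever another bearer of those traits is present in quantity.

In inflamed skin, the candidate is a Ly6G+ population, probably not monocyte-derived, that can build up after the monocytes. It can carry GFP, F4/80 and CD68 and look mononuclear, so those four features and the late date wouldn't decide the matter alone.

But such cells have to be numerous to mislead you, and 1A8 is the Ly6G-specific antibody. At 1%, they could account for almost none of your 85%. Even subtracting every eosinophil and dendritic cell as well leaves a large majority. So yes, on that result, write "predominantly monocytes/macrophages at day nine" and show the gates you already have.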